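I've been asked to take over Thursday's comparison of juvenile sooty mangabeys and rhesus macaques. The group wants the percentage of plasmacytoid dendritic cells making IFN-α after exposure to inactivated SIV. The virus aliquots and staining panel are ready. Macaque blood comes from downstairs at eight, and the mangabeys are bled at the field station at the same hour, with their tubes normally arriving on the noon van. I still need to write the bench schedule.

I'll only see cytokine that hasn't been secreted, so the schedule hangs on brefeldin A. Both species will be strongly induced by two hours, and the mangabeys will wind down first. If I wait until evening, I could mistake their finished burst for no response. I'll add 10 µg/mL two hours after each stimulation and harvest at 18 hours.

The van worries me too. Four hours' waiting might badly weaken mangabey pDCs. That's not well established, but I'll arrange immediate collection, match handling times and hold one spare tube to check.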